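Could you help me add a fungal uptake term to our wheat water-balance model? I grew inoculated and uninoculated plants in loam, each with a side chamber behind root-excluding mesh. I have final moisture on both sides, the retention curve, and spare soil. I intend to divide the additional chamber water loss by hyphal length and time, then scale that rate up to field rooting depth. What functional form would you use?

Chamber data like yours arise from ordinary soil flow, any fungal transport, and resistance at the mesh. Drying loam can partly disconnect there, trapping water in controls while hyphae apparently bridge the break. Your model already includes uninterrupted soil flow, so your term could count it twice.

Before fitting anything, prepare replicate fungus-free 5 cm columns at your packing density, half divided horizontally by mesh at mid-height. Saturate them and dry them from the top, with twice-daily weighings and tensiometers 1.25 cm either side of the midplane.

Translate each root-side moisture into potential. Where the upper tensiometer reaches that value, convert the lower reading to moisture for each column type. Mark extrapolations, and allow for replication, path length, and drying rate.

Confirm that uninoculated chambers follow the divided columns. If inoculated chambers follow the undivided ones, these data support no extra uptake term. Consider one only for depletion beyond that.

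Check structural effects separately through retention and conductivity in intact, mesh-free samples of both treatments. Evidence for the barrier is limited, so let your columns decide whether it applies.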